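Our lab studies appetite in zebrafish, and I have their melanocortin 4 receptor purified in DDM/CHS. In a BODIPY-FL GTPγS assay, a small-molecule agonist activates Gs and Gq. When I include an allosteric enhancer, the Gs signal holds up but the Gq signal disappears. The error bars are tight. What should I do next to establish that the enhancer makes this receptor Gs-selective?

Find out whether Gq also disappears when the receptor sits in lipid. Micelles can silence one pathway under one ligand condition and spare the rest, so a good Gs signal and tight errors cannot distinguish selectivity from a detergent effect.

Transfer part of your preparation into 12% bicelles (DMPC:CHAPSO, 2.8:1). Alongside the detergent sample, assay both G proteins with vehicle, agonist, enhancer and the mixture, at concentrations you have shown to be saturating. Stay well below the temperature that destroys half of radioligand binding in 30 minutes. Use Dunnett's test to compare treatments with vehicle within each environment.

Follow up in cells expressing the full-length receptor, reading cAMP and IP1, and remember to include the mixture.

You can argue for Gs selectivity if the mixture fails to activate Gq in bicelles and cells as well. If bicelles bring Gq back, describe a loss that depends on the receptor's surroundings. Nobody knows how widespread this effect is, which is why your receptor needs its own test.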